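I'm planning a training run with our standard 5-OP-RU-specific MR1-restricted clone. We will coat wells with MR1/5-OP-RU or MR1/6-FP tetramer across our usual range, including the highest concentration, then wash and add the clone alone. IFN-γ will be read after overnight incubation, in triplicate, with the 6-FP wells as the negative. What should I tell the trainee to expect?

Your negative is a close relative of the stimulus, used in quantity, and such controls can conceal an effect if they evoke some of it themselves. MR1/6-FP can do so when high concentrations are supplied in solution to dendritic cells. For reasons still unknown, the control curve may then turn upward.

That behaviour belongs to an assay with presenting cells. Your tetramer is fixed to the plate and meets only the clone, so you are testing direct recognition, the format in which this control is silent.

Expect IFN-γ to increase with the 5-OP-RU coating while 6-FP stays at baseline. Run the plate as written, with 6-FP as its negative.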